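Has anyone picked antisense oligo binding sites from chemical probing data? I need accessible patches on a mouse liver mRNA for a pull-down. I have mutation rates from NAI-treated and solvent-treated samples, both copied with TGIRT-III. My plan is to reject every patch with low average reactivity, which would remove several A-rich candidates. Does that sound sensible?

Keep the A-rich candidates for now. When TGIRT-III records NAI adducts as mutations, adenine may give the least signal over background, although it is usually prominent in other SHAPE assays. Your filter could thus reject perfectly open sites. Rescore each patch without its adenines, and do not infer pairing from low A values alone. This tendency is only thinly documented, so verify it in your material by comparing treated minus control rates across bases at accessible, unpaired rRNA sites. Low adenine values there point to the assay.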